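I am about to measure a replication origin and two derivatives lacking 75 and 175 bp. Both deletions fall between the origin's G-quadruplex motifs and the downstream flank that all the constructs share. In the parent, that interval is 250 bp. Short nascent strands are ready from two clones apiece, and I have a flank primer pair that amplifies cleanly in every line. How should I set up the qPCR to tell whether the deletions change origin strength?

The main thing is to hold the distance from the motifs constant. Your present pair samples a spot 175 bp closer in the smallest construct than in the parent. That can be enough to roughly double the reading with no gain in firing, since abundance varies near an origin however reassuring the strand length seems.

Set zero at the 3′ end of the last required quadruplex and measure downstream on the G-rich strand. Subtract each remaining interval from a common distance, such as 330 bp. This gives amplicon midpoints 80 bp into the flank for the parent, 155 bp for the smaller deletion and 255 bp for the larger. Stay within about 20 bp and keep the assays insert-specific.

Use each line's genomic DNA to calibrate the primers. Report copy-adjusted enrichment relative to a strong endogenous origin in the same sample, alongside background roughly 5 kb away.

The size of the bias is poorly established, so test all pairs in all clones and graph signal by distance. Believe a difference that persists at several matched distances, and withhold a single-amplicon ranking if the peak moves or widens.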